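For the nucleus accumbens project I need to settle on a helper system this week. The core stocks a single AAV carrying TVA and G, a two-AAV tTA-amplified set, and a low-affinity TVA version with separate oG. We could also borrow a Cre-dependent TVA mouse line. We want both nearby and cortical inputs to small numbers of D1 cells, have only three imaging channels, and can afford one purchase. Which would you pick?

I'd buy the low-affinity TVA with separate oG, provided the core supplies both as one purchase. Nearby inputs are your hardest requirement, because trace leak of ordinary TVA lets rabies infect cells directly around the injection. These cells can lack detectable tag and rival the true local inputs of a few starters. Low-affinity TVA largely removes that, its lower starter yield suits you, and oG helps recover cortical inputs.

Try 100 to 150 nl of a 1:1 mix at around 1e12 gc/ml each, wait three weeks, inject rabies and perfuse seven days later. Include no-oG controls and several Cre-negative mice matched for lots, doses and survival time. Subtract the Cre-negative mean from nearby counts only, and check that your conclusions survive subtracting the highest control count. Use your channels for rabies, TVA and oG, identifying anatomy from background fluorescence. Check before ordering that oG is tagged or stainable, since TVA-positive cells lacking it aren't starters.

I'd rank the alternatives this way.

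1. The single AAV is best if the pair counts as two purchases or you can't detect oG. It simplifies starter identification and frees a channel, but needs diluting against Cre-negative controls.
2. The tTA set is attractive if cortical yield matters most, though it needs careful titration and its two tags can fill your spare channels.
3. The TVA mouse needs crossing and a source of G, and makes D1 cells throughout the area infectable, which works against sparse starters.

If you get too many starters, reduce the TVA virus and keep oG constant.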